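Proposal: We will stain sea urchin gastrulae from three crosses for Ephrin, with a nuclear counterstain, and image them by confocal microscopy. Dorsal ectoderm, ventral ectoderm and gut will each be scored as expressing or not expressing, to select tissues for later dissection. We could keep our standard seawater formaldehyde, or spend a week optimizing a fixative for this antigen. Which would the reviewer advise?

Review: Location will be read from a single kind of fixed specimen, and preservation can strip away fine structures along with whatever they carry. That does happen with Ephrin. Routine formaldehyde and methanol lose the cytonemes, slender basal projections bearing most of its signal, whereas 20 minutes in formaldehyde with PIPES, EGTA and magnesium retains them.

For that loss to mislead, however, the conclusion must depend on how much ligand there is, where it sits on the cell, or how far it reaches. Your score sheet asks only which tissue expresses it. The correct tissue still stains after its projections have gone, so every entry would be the same either way. Keep the seawater formaldehyde, score the three tissues as proposed, and save the week.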